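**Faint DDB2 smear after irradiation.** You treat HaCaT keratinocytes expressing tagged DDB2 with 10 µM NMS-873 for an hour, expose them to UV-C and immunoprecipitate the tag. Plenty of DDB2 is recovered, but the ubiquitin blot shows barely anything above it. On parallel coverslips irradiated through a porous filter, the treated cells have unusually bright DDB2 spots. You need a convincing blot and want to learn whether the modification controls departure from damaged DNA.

Most people would first lengthen the pretreatment or switch to MG132. Neither is likely to help. Both p97 and proteasome inhibitors can strongly suppress induced ubiquitylation, probably because ubiquitin becomes locked in older conjugates before irradiation. That loss can outweigh the trapping you wanted. Bright spots may therefore contain abundant but poorly modified DDB2.

**Recover the signal.**

1. Leave out both inhibitors. This is the most important change.
2. Give 30 J/m² UV-C and harvest at 15 minutes, with a few surrounding times to find your peak. Use denaturing lysis, with nuclease digestion to recover the chromatin-bound pool.
3. If you need the drug, compare pretreatment with addition at or just after irradiation. Late addition is untested, so keep it only if it outperforms vehicle.
4. Pair every treatment with unirradiated cells. Divide ubiquitin signal by recovered DDB2, then divide by the same ratio for unirradiated vehicle.
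5. Examine XPC ubiquitylation and, ideally, free ubiquitin. A fall in both supports a general shortage.

**Test the function.**

1. Rescue DDB2 knockout cells with either wild type or the ubiquitylation-deficient form lacking the first 40 residues.
2. Confirm that the mutant assembles its ligase complex and supports XPC modification, then compare residence at damage.
3. Add NMS-873 to the mutant cells and follow DDB2, XPC and TFIIH recruitment. Further changes reveal drug effects beyond DDB2 ubiquitylation. The knockout alone cannot separate these, because it also loses XPC ubiquitylation.

**Limits.** Depletion is an inferred explanation, and findings differ among labs, so let your own vehicle comparison decide. Shorter exposures, later harvests or isolated chromatin may behave differently from early whole-cell samples. The drug remains useful for blocking extraction.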